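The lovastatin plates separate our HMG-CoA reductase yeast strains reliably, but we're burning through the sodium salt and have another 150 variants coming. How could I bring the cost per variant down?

I'd make the sodium salt yourself from lovastatin lactone, which is usually far cheaper by the gram, and fit more variants onto each plate. Both changes keep the assay you already trust.

1. Hydrolyze the lactone. Dissolve 100 mg in about 2 mL of warm ethanol, add 3 mL of 0.1 M NaOH, and heat at 50°C for two hours. Carefully bring it to pH 7.5 to 8 with HCl, since acid encourages the ring to close again. Make up to 10 mL for a nominal 10 mg/mL stock, filter sterilize, and freeze aliquots at -20°C.

2. Calibrate it once. Compare it with your commercial salt at half, one and two times the usual dose, using a sensitive and a resistant strain. Then prepare and check enough for the whole screen, so that batch differences don't affect the rankings.

3. Array the variants. Pin cultures at matched density in 96 format onto rectangular plates holding about 35 mL. All 150 in triplicate, with controls on every plate, fit on six plates, or about 210 mL per dose. Keep the inoculum light, because heavy spots can mask sensitivity, and vary replicate positions, because edge spots grow larger.

4. Screen in two stages. Start with your best discriminating dose and a drug-free plate, saving dilution series and extra doses for promising or borderline variants.

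If you don't have a pinner, spot 2 to 3 µL with a multichannel pipette onto well-dried agar. If you need IC50 values, 100 to 200 µL liquid cultures are economical, although you'll have to establish the dose range again.

Should the homemade stock prove inconsistent, get a bulk quote for the salt, since arraying alone may save enough. Either way, add the drug to agar cooled to about 55°C and pour only what you'll use that week.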